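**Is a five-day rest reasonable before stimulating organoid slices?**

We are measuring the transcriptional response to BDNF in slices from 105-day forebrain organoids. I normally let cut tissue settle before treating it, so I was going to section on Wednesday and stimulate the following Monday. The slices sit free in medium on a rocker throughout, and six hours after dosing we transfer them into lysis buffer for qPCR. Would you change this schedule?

**Best answer:** Organoid slices that float for several days can remain alive yet lose their readiness to adhere to coated glass. This matters when the readout requires them to anchor and send processes across a coverslip. In those experiments, you keep the organoids uncut until plating day and limit the rest to 1–3 hours.

Your slices go straight from the rocker into lysis buffer, so adhesion plays no part in the measurement. Keep your Wednesday-to-Monday schedule. The rest gives the immediate response to cutting time to subside, which is useful because injury can induce some of the same early genes as BDNF. Sliced tissue also has better access to oxygen while it waits.

Feed as normal, check on Monday that the slices look healthy, and divide those from each organoid between BDNF and vehicle. Give both groups identical handling and harvest them together. Normalise to stable reference genes, and treat slices from the same organoid as related samples when you analyse the response.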